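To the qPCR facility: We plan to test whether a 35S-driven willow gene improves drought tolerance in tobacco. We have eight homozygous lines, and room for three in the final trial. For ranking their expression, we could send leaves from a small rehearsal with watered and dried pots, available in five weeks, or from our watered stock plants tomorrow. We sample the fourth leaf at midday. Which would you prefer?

Please wait for the rehearsal. The stock plants would have you choose lines in one environment and depend on them in another. Stress can alter both how fast a transcript is made and how long it lasts, so even a constitutive promoter doesn't guarantee that a ranking will carry over.

Your lines have to express the gene in dry soil. If your favourites lose the transcript there, you could dismiss a protective gene as useless. A 35S-driven transcript can fall sharply in salt-stressed Arabidopsis, though the evidence is limited to one gene. For tobacco under drought this is a suspicion, which the rehearsal can settle.

Send at least three independent pools from each line and wild type, both watered and dried. Match the final trial's plant age, severity and duration. We will subtract the mean Ct of drought-stable references from the transgene Ct, and report this ΔCt for both treatments, along with the fraction of expression retained. Take forward the three lines with the lowest ΔCt in dry soil.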